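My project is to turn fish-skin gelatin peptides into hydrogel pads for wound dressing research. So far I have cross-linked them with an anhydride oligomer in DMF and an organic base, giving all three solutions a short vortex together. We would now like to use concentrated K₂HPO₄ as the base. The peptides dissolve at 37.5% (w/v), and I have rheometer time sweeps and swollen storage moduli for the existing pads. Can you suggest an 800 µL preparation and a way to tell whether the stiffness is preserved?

Mix the peptide and phosphate on their own until completely clear, and add the oligomer last. Concentrated K₂HPO₄ produces a white precipitate in gelatin peptide solutions, and a short vortex is not enough to redissolve it. Any oligomer present starts fixing that uneven mixture into a weak gel. Putting the phosphate in last can be expected to do likewise, because the solid would be dissolving while the reaction ran.

Support for this procedure is narrow and may not extend to your fish peptides, so begin with a check.

1. Prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and 7% oligomer in DMF. Do not use K₃PO₄ instead, as it makes weaker gels even when premixed.
2. Try a small portion of peptide and phosphate at 4:1 by volume, without oligomer, and confirm that it clears with mixing. If it will not, this formulation is not ready to cast.
3. For each pad, add 80 µL of phosphate to 320 µL of peptide. This gives 174 mM phosphate and 30% peptide. Initial whiteness is no reason to reduce the base, which keeps the amines unprotonated and able to react.
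4. Mix thoroughly for at least 30 s. Hold the tube to the light and carry on if you see any haze or specks.
5. Add 400 µL of oligomer and start timing. The final concentrations are 87 mM phosphate and 15% peptide.
6. Vortex for 5 s and transfer to the mould without delay.
7. Plan for gelation about three times slower than before, but determine your actual pouring and curing times from a time sweep or a trial pad.
8. Wash the cured pads alongside organic-base controls made from the same fish peptides. Compare swollen storage modulus, water content and dry mass corrected for salt.

Broad agreement is the expected outcome, although a pre-derivatised oligomer may leave less dry mass. If a pad comes out soft, first ask whether its premix was truly clear when the oligomer went in.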